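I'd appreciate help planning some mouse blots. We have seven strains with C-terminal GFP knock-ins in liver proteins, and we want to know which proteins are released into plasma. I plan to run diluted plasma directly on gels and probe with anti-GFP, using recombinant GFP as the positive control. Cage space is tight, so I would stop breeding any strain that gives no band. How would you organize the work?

Your only control is recombinant GFP, yet a blank lane will end a strain. That control shows that transfer and detection work, but it can't tell you how often a tagged protein in plasma goes unseen. In unenriched hemolymph from fly larvae, anti-GFP blots miss something like half or more of known circulating proteins. Whether mouse plasma behaves similarly is an open question, so measure your own rate.

1. Obtain plasma from several strains in which a known circulating protein carries a C-terminal GFP knock-in. Frozen samples will spare your cage space.

2. Prepare these exactly like the candidates. Run them beside plasma from untagged mice, at your intended load and at a several-fold higher one. More plasma may or may not reveal more bands, and albumin can distort heavily loaded lanes.

3. Score a protein as detected when it gives a band of the expected size that you can distinguish from the untagged background. At each load, divide the number of known proteins missed by the number tested.

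4. Score the seven candidates the same way, and compare the groups at equal loads. Similarly poor detection would mean that the assay could account for the blanks, without showing that any one of them circulates. Don't assume that those proteins are weakly expressed.

5. If known proteins remain invisible at the higher load, try GFP immunoprecipitation on those samples first. Its value here is unproven, so judge it by whether the missing controls appear.

Base the breeding decision on the known proteins. If nearly all are visible at one load, work at that load and count a blank as meaningful evidence against a candidate. If many are not, treat the blank strains as unresolved and keep them until you have tested their plasma another way, such as by targeted mass spectrometry.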